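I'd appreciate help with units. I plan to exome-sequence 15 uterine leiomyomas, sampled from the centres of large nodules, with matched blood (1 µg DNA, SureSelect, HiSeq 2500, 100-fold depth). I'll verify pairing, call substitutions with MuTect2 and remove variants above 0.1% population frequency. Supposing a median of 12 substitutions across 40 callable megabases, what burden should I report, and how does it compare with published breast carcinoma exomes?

Burden is conventionally given per callable megabase, so 12 divided by 40 is 0.3. Could admixed normal cells be making that artificially low? Leiomyomas are clonal growths, and nodule centres should contain little surrounding myometrium. Even at 50% purity, a clonal heterozygous mutation would appear in roughly 25 of 100 reads, which MuTect2 detects easily, so dilution won't explain the gap.

Breast carcinoma exomes typically have a median of roughly 1 substitution per megabase, varying with subtype and pipeline. Report a median of 0.3 somatic substitutions per megabase, with the range across your 15 tumours. That is roughly a third of the typical breast carcinoma burden.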